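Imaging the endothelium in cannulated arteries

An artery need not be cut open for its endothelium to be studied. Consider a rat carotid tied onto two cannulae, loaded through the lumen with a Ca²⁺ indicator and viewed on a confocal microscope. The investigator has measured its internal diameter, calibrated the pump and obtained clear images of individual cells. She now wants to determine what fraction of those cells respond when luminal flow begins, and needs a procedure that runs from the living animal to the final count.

The most consequential decision is how the rat is killed. Pentobarbital overdose is attractive because it leaves the neck undamaged, but certain formulations almost eliminate flow-evoked Ca²⁺ signals. Pentoject has this effect, whereas Euthatal at the same dose does not. The suppression begins before the vessel is mounted and outlasts washing, so cannulation offers no protection.

The customary viability test also fails to expose it. Shear appears to make the endothelium release its own acetylcholine. Supplying acetylcholine would bypass that step, which may explain why a silenced artery still passes.

Begin, therefore, with a rising concentration of CO₂ at the locally approved fill rate, and confirm death by an approved method away from the neck, such as femoral exsanguination. Document the method and all drugs. Where pentobarbital is unavoidable, note its brand, manufacturer, batch and excipients, and first compare flow responses after that product and after CO₂ in a few rats. A change of product calls for a new comparison.

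Next, perfuse with fresh physiological saline containing 5 mM glucose and 2 mM pyruvate. Apply about 2–2.5 dyn/cm² without agonist. For a cylindrical lumen, shear is 4ηQ/(πr³), with viscosity η in poise, flow Q in cm³/s and internal radius r in cm. Nearly every cell should respond, and should do so again after 20 minutes.

Finally, apply 100 nM acetylcholine separately and report the percentage of cells activated by each stimulus. Failure of both suggests injury or poor loading. Failure of flow alone calls for a check of the perfusion and then of the euthanasia agent.

The evidence for suppression comes from one laboratory and concerns carotids of young adult male rats. Excipients are a possible but unproven explanation, so other formulations should be regarded as untested until compared with CO₂.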